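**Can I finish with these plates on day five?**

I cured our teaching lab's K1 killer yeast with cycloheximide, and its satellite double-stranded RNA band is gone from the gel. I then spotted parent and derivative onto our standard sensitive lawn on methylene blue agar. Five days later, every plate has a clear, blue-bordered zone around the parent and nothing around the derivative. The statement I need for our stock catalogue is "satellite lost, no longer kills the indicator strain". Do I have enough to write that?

**Best answer**

Yes, you do. A blank result on day five can mislead when you use it to claim that a lawn does not respond to a toxin, since surviving cells may later elongate and form a white halo. That claim would need longer incubation and microscopy.

Your statement concerns loss of killing, which clearing and staining measure directly. The parent shows that the lawn and conditions work, the derivative fails to kill on those same plates, and the gel supports satellite loss. Write the entry, note the assay conditions and freeze your stock.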